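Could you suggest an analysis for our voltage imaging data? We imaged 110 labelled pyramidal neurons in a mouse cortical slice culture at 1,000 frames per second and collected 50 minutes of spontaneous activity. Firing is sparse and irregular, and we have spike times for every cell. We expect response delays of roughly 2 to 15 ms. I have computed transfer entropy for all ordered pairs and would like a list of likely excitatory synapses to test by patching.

Split your highest scores by correlation sign before choosing any pairs. Transfer entropy rewards a spike that predicts silence as well as one that predicts firing. Even among pyramidal cells, many leading pairs can be anticorrelated and mostly unconnected, which forces your threshold upward.

1. Find the lag first. Binarize at 1 ms, scan lags covering your delays, and locate each pair's cross-correlation peak. A real synapse can look negative at the wrong lag.
2. At that lag, count bins where both source and target fire (n11), neither fires (n00), only the source fires (n10), and only the target fires (n01). Multiply that lag's score by the sign of n11·n00 − n10·n01.
3. Plot unsigned score against correlation, report the tail's negative fraction, and keep only positive pairs. This matters most. If negatives crowd the tail, it can yield several times more connections at the same precision. If they are rare, expect little change.
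4. Raise the retained scores to the power that minimizes skewness.
5. Calculate background as the source's mean outgoing score times the target's mean incoming score, excluding the pair itself. Regress scores on background and keep the residuals.
6. Divide each residual by sqrt(max(v, median v)), where v is the product of the standard deviations of the source's outgoing and the target's incoming residuals.
7. Simulate networks with known wiring and activity like yours. Compare bin widths, lags and thresholds, counting connections inferred at a fixed precision, such as 80%, after each step. Judge recovery against synapses whose target ever fired within the scored window.

Support for these corrections comes from a narrow family of simulated networks, and combining them with lag scanning is untested, so do run step 7. The list will miss inhibitory and unused synapses, and each entry remains a candidate until you patch it.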